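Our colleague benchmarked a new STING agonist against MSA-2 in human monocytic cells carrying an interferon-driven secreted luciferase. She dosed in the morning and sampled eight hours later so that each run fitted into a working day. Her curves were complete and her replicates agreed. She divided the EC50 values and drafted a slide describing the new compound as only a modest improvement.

The slide's conclusion holds only at eight hours. If the new compound acts more slowly, its apparent potency could keep rising as luciferase accumulates, widening the gap many times over. Good replicates cannot exclude this. She should collect matched 8- and 24-hour curves, extending the dilutions 100-fold lower, and compare the compounds' log(early EC50 / late EC50) across independent experiments. She should also compare phospho-STING onset at their eight-hour EC80 doses. Unequal shifts call for additional times and a ratio for each. Meanwhile, the slide should warn that other times could differ greatly.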